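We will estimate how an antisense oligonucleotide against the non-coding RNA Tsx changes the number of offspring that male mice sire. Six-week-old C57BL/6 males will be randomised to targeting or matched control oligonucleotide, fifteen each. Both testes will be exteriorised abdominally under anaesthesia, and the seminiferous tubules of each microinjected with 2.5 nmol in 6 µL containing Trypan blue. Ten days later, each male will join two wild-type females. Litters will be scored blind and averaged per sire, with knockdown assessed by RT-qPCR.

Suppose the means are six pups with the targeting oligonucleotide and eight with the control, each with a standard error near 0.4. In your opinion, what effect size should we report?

Report a reduction of two pups per litter with the targeting oligonucleotide, with a 95% confidence interval of roughly 0.8 to 3.2 pups. That is a 25% decrease from the control mean of eight.

The standard error of the difference is the square root of 0.4² + 0.4², or about 0.57. With fifteen sires per group there are about 28 degrees of freedom, so the interval extends about 1.2 pups either side of the estimate, and p is roughly 0.002. If a standardised figure is wanted, the standard deviation among sires is about 1.5 pups, giving a Cohen's d near 1.3. The difference in pups is easier to interpret and should come first.

The design supports this comparison. Males are randomised, litters are scored blind, and averaging per sire avoids treating two litters from one father as independent. Exteriorising and injecting the testes could itself lower fertility, but both groups receive the same surgery, volume, dye and oligonucleotide dose, so the procedure does not explain a gap between them.

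I did consider whether ten days is long enough. Mouse spermatogenesis takes about five weeks, followed by roughly a week or more in the epididymis, so the earliest matings will use sperm that were already well advanced at injection. That would chiefly matter if you found no difference, or wanted to claim an effect on meiosis. Here you are estimating what the oligonucleotide does to litter size on a stated schedule, and the randomised comparison measures that directly.

Give the RT-qPCR knockdown alongside the result, which could read: "Males paired ten days after receiving the Tsx-targeting oligonucleotide sired an average of six pups per litter, compared with eight for controls, a reduction of two pups (25%; 95% confidence interval approximately 0.8 to 3.2 pups; fifteen males per group)."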